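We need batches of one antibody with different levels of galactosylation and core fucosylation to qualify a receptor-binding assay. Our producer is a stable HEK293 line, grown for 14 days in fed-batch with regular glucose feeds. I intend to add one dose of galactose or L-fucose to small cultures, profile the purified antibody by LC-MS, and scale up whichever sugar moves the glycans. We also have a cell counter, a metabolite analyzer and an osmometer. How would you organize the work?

Test each sugar as a replacement for part of the glucose as well as an extra dose. In fed-batch CHO cultures, both can look almost inactive on top of full glucose yet work by replacement, so your plan could miss them. The cause is unknown. The contrast comes from one CHO line without a side-by-side test, and labs get different results, so you need to check it in HEK293.

1. Set up one replicated run containing glucose-only controls, your single doses and a replacement series for each sugar.

2. Call your normal glucose amount per feed S. At each sugar feed, give replacement cultures f × S of test sugar and (1 − f) × S of glucose. Write down whether you are working by mass or moles.

3. Begin the series at f = 0.833 for galactose and f = 0.666 for fucose, and go down in twofold steps. These are effective levels in CHO, rather than optima. Starting on day 4 or day 7 works in 14-day CHO cultures, so try one of those.

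4. Track viability, osmolality and residual glucose. If glucose is exhausted, try a lower fraction.

5. Measure titer with the harvest glycans. High fucose costs about a fifth of the product in CHO bioreactors, and the largest fraction need not give the largest shift.

6. Express galactosylation relative to the controls. For fucose, first calculate complex afucosylation as total afucosylated minus high-mannose glycans, because fucose lowers high mannose too, and then normalize. Look for higher galactosylation with galactose and lower complex afucosylation with fucose.

7. Confirm promising conditions with your producer in bioreactors before making the assay batches.

Keep the single dose if it works. If only replacement works, choose the lowest fraction that separates your batches usefully at acceptable titer. If nothing works, record that sugar as inactive under these conditions.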